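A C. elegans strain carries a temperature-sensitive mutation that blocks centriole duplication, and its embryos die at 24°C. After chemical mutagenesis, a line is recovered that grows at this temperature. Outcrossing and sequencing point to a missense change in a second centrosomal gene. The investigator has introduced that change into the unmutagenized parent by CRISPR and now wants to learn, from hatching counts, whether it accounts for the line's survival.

Test the edited strain at 24°C and at slightly cooler temperatures. The original line may owe its survival partly to other variants, without which a real suppressor can leave nearly every embryo dead. Lower the temperature in 0.5°C steps until the parent begins to yield survivors, since small functional gains should show there. Compare hatching of the parent, original line and edited strain at every step. Rescue confined to cooler plates indicates partial suppression. Half a degree can suffice, but the evidence supports no universal offset, so measure your own parent's threshold.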